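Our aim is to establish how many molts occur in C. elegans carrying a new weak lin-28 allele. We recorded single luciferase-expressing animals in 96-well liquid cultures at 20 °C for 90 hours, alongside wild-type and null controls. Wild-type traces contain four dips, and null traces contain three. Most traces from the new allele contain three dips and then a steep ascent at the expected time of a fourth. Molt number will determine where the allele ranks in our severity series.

Light output depends on ingested luciferin, so it falls when feeding pauses for a molt. A molt with unshed pharyngeal cuticle can instead produce an ascent. Counting dips alone, or assuming vulval bursting, could thus wrongly rank this allele with the null.

Events will be numbered within each trace, and ascents replacing dips will be distinguished from those following completed dips. Since anatomical support for this interpretation is limited to lin-28; lin-46 double mutants, final classification will require microscopy.

A second run will be terminated after the ascents. Animals will be recovered from identified wells, together with any of the same genotype showing normal traces. Plate-grown animals are excluded because the defect may depend on liquid culture. Differential interference contrast imaging will assess cuticle attachment through the mouth plug, pharyngeal tearing and vulval extrusion.

Confirmed shedding failures will be entered as four molts attempted and three completed. Confirmed bursts will provide minimum counts, and an ascent alone will never be entered as death. The ranking will present both counts with the culture conditions.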